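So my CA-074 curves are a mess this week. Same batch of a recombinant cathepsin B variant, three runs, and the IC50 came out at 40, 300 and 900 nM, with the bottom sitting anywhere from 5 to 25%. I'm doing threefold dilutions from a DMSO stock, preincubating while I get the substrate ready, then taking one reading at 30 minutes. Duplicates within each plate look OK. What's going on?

The untimed preincubation is my main suspect. CA-074 is irreversible, so its IC50 falls the longer it sits with enzyme. Duplicates share that timing, which explains their agreement. A twentyfold spread may have more than one cause, though, so I'd fix these in order:

1. Time the preincubation. Prepare substrate first, then allow exactly 30 minutes at a fixed temperature. Incomplete inactivation could also explain the raised bottoms.
2. Standardize the buffer and activation. CA-074 is much weaker toward neutral pH, so use one buffer batch, around pH 5.5, with fresh 5 mM DTT and a fixed activation time.
3. Read initial rates over 5 to 10 minutes. If controls plateau before your endpoint, both the IC50 and the bottom are inflated.
4. Make fresh dilutions from a new aliquot, changing tips and keeping DMSO constant at 1% or less.

To check, run 5, 15 and 60 minute preincubations on one plate, with no-enzyme and 10 µM E-64 wells defining zero. Curves shifting left with time confirm that timing matters. If they barely move, compare old and fresh stocks on wild type, since a variant with an altered occluding loop can bind CA-074 poorly.

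For comparing variants, measure kinact/KI from progress curves, which removes the dependence on preincubation time.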